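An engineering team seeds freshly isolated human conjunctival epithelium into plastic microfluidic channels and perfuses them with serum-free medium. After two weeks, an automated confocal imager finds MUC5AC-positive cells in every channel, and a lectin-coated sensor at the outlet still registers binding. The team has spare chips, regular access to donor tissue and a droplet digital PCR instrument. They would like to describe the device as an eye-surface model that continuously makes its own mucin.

Question 1: Do the imager and sensor justify that description?

They do not. One detects mucin inside cells and the other detects material leaving them, but neither reveals when it was made. Both signals can persist after MUC5AC transcripts vanish, possibly because the seeded cells arrived loaded. Perfusion does not remove that possibility, and the lectin also binds other glycoproteins.

Question 2: How should the next run be organized?

The essential step is to save RNA and lysate from each donor's cells before seeding. The team should then sacrifice matched chips on days 7 and 14.

Using reverse transcription and digital PCR, they should divide MUC5AC copies by the geometric mean of stable references, such as ATP5B, CYC1, TOP1 and RPL13A. Dividing this by the same ratio before seeding gives retained expression. A zero is credible only with positive references and a positive starting sample.

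They should resolve reduced lysates on a 3–8% Tris-acetate gel, pooling channels if necessary, and quantify MUC5AC near and above 500 kDa per microgram loaded. Smaller bands and other mucins, including MUC2 and MUC6, can remain as this signal fades.

They should also assay lysate and equally timed effluent with UEA-1, multiplying concentration by volume and dividing by cell protein. Each needs its own trend, since their ratio conceals a shared decline. The imager can add separate counts of round and elongated positive cells, along with the squamous markers CK13 and MUC1.

Question 3: What outcome would support the claim?

Transcript must stay quantifiable and large protein clearly visible, with both, plus storage and output, maintained through the second week. A plateau far below the starting cells deserves little comfort. Evidence is sparse and comes from static cultures, so the team must derive acceptable drift from replicate chips and minimum levels from pilot donors. Whole-channel measurements cannot tell silenced goblet cells from outnumbered ones.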